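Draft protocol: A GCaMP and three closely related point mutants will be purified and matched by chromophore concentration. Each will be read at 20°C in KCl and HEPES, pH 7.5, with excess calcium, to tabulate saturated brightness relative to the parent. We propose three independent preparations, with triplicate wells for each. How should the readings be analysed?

Comments: A minimal test can miss differences that depend on an omitted partner. Some harmless Vibrio strains, for instance, reveal their capacity for DNA uptake only when a second, probably scarce, regulator is supplied.

The obvious absentee here is magnesium. At millimolar levels it can increase calcium-free GCaMP fluorescence severalfold, very differently between point mutants, so fold changes measured without it can mislead. To do that damage, however, it needs a baseline reading to enter the calculation. This table contains only saturated fluorescence, which magnesium leaves unchanged, so the buffer and replication can stand.

1. Subtract the buffer blank and average each set of triplicate wells.
2. Divide each mutant's value by the parent's from the same run.
3. Report relative saturated brightness with its spread, counting the three preparations as the replicates.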